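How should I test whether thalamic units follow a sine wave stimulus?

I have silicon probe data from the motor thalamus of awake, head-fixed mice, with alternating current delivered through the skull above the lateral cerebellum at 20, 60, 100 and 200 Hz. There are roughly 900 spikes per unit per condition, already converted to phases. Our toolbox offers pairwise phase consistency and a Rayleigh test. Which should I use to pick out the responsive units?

Run your analysis on both θ and 2θ in every condition, and select units by the stronger result. The simplest version takes the maximum of PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|, although doubling works for pairwise phase consistency too.

Both toolbox options rest on summed phase vectors. With current over the cerebellum, thalamic cells often have two preferred phases half a cycle apart, probably inherited from oppositely oriented Purkinje cells. Equal peaks sum to almost nothing, and even a 2:1 split leaves just a third of the PLV. Multiplying the phases by two stacks the peaks together.

For 900 independent spikes, the maximum's 1% chance threshold is about 2.3/√900, or 0.08. A cautious cutoff is 4.2/√900, or 0.14. Account for your four frequencies, and check bursty units against dummy periods unrelated to the stimulus or its harmonics.

Under anesthesia in rats, paired peaks are commonest near the best frequencies, around 100 Hz. That may not carry over to awake mice, so look at all your histograms. Also confirm that artifact isn't hiding spikes at both current extremes.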